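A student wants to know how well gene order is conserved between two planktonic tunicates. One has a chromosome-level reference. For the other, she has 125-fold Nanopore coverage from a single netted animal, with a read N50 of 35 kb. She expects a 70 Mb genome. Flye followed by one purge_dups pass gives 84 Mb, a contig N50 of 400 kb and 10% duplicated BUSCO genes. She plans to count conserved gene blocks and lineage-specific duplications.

Question 1. Can she begin counting with this assembly?

She should wait. Its size and duplication suggest that both alleles of many loci remain, and these would pass for gene duplications. Divergent alleles also create graph forks that end contigs, cutting conserved blocks short. Another purge might delete copies, but the breaks would stay. Removing one allele's reads lets the assembler build through those regions.

Question 2. How should she produce a better one?

She first records size, contig N50, and complete and duplicated BUSCO scores, and flags haplotigs in the unpurged draft with purge_dups. Using LAST and then last-split, she aligns her reads to that whole draft, so each segment can choose between alleles. She removes reads assigned to haplotigs and keeps the others, even those that did not align. For split reads, going by the majority of aligned bases is reasonable, though untested.

Next she gives the surviving reads to a fresh Flye run, where a 10 kb minimum overlap suits her read lengths. She repeats the cycle, saving each result, until purge_dups finds no haplotigs. Each cycle needs new cutoffs from the depth histogram, because regions already filtered have only about half their former coverage.

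Question 3. Which assembly should enter the gene order analysis?

She should take whichever round offers the best compromise between long contigs and few duplicated orthologs, which need not be the final one. Completeness must hold up against the draft and relatives scored identically, bearing in mind that good assemblies of fast-evolving animals may reach only about 65%. Unfiltered reads should give full depth outside hemizygous or extremely divergent regions. Because the method has little validation, she should also confirm an improvement over her once-purged version.

She can then polish, annotate and count, remembering that the sequence mixes both haplotypes and that a contig end is no evidence of rearrangement.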